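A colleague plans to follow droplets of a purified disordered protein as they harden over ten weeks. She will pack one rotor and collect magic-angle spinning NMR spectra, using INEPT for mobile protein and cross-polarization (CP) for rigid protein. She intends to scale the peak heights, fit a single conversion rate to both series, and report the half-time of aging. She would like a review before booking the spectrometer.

Fit INEPT and CP independently, with no shared rate or fixed total. A single conversion rate requires one signal to fall as the other grows. Yet in droplets of a FUS fragment, INEPT becomes sharper and stronger over weeks despite accumulated solid, and it can go on climbing once CP is flat within error. A linked fit would turn that pattern into a misleading half-time. Laboratories have had mixed results, so she should test for a rise in her protein without presuming it.

Before packing, she should freeze an aliquot. She can then alternate the two experiments from just after packing to 48 hours and return on days 37 and 73. Measuring at 278 K with 17 kHz spinning, and storing at room temperature, is workable. Each session needs the same settings, an intensity reference and a rotor weight to reveal water loss.

Integrals should replace her peak heights, because a line grows taller merely by narrowing. Even integrals will not give protein amounts without calibration. The starting CP value should float, since the FUS fragment can reach half its two-day CP within about four hours in a spinning rotor. She should not project early slopes forward. She can allow about 10% between sessions for CP, but must estimate her own INEPT error.

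Next she should compare the fresh, two-day and five-week integrals. If INEPT has not grown beyond that error, she can fit the trend as it stands. If it has, she should complete the series and run the rotor contents beside the frozen aliquot on a peptide-resolving gel, because small cleavage products could produce the same spectra. New fragments would mean possible degradation and a repeat with protease inhibitors and sterile handling. Intact protein and a steady weight would let her report the rise as part of her sample's aging, with the cause left open.

She should book the time and replace the single half-time with two curves.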